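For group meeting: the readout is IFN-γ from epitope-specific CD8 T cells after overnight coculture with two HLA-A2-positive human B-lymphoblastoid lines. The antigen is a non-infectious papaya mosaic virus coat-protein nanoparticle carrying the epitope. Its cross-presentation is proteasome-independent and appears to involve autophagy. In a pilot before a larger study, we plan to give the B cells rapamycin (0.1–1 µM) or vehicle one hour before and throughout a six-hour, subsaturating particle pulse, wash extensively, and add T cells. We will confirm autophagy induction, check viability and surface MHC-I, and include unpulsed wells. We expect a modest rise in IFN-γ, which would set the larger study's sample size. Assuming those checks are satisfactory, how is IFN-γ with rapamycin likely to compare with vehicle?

Let's start with the particle. It gets taken up, reaches an acidic compartment and is cut into peptides, some of which load onto HLA-A2. More autophagy could help, and a subsaturating pulse leaves room to see that, although faster degradation could also destroy some epitope. Your viability and MHC-I checks cover gross damage to the B cells, so up to the wash, a modest gain in presentation seems plausible.

But that peptide still has to become IFN-γ, which depends on what else the B cells bring into the coculture. Washing removes free particles and free drug. Does it remove the rapamycin inside the cells? Probably not very well. It's lipophilic, it binds tightly to abundant FKBP12, and it has had seven hours to accumulate. It can then leak out overnight, right beside T cells with their own FKBP12 to capture it.

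Would there be enough to matter? Suppose a well holds 100,000 B cells of about a picolitre each, retaining one to a few micromolar drug. That's 0.1 to 0.3 picomoles, equivalent to roughly 1 nM in 200 µL. Rapamycin inhibits T-cell mTORC1 at around that concentration and below, so even partial transfer could count. I can't dismiss it on the strength of extensive washing.

Now, IFN-γ release from established effectors is less sensitive to rapamycin than proliferation is, so I wouldn't expect it to vanish. Still, overnight output needs sustained protein synthesis, and limiting antigen should make the response easier to suppress. Even partial inhibition could outweigh a modest gain in presentation.

Would any of your checks catch that? Autophagy, viability and MHC-I all describe the B cells, and unpulsed wells have almost no response to suppress. They could all look perfect while you sized the larger study on two opposing effects.

So I'd expect IFN-γ to be lower with rapamycin than with vehicle, perhaps unchanged at the low dose, even if cross-presentation improves. I'd run the pilot with the B cells lightly fixed after the pulse and washed again. Because fixation may not eliminate drug transfer, I'd also include identically treated, particle-free B cells loaded with a limiting dose of minimal peptide. Use the particle result for sample size only if those peptide responses match between rapamycin and vehicle.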